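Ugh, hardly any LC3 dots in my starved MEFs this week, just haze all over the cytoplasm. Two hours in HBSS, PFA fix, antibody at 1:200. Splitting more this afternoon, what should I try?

Try fixing in methanol at −20°C for ten minutes. The haze is probably soluble LC3-I retained by PFA, and Triton, if you use it, can strip the dots. If you need PFA, permeabilize with 50 µg/ml digitonin for five minutes.

MEFs also clear autophagosomes quickly, so seed coverslips today for fed, HBSS, and HBSS plus 100 nM bafilomycin for two hours, with both fixes. Aim for 60 to 70% confluence and rinse twice before starving to remove leftover nutrients.

If methanol restores the dots, it was the processing. Dots only with bafilomycin mean the staining works, and turnover is fast or induction weak. If everything stays hazy, try a fresh antibody aliquot and blot a spare bafilomycin-treated well, where strong LC3-II would confirm a staining problem.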